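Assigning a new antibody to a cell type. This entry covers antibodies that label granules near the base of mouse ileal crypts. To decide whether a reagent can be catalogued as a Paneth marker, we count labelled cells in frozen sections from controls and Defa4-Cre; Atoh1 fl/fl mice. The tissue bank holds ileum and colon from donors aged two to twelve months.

1. Look up the donor's age first. Older mutants lose small intestinal secretory cells broadly, although the colon is spared. From roughly six months, a goblet or enteroendocrine signal could vanish and pass for a Paneth marker.
2. Treat all Atoh1-dependent ileal lineages as possibly absent, because the driver's nominal target does not define the late phenotype.
3. Stain adjacent sections for lysozyme, MUC2, chromogranin A and DCLK1, and count cells per crypt-villus unit against age-matched controls. Evidence on timing is slight and comes from inflamed mice, so age alone cannot qualify a block.
4. Run the donor's colon alongside, since it provides a positive control for all these stains except lysozyme.
5. Read DCLK1 independently, because ileal tuft cells can persist without Atoh1.
6. Test the antibody on young tissue shown to lack only Paneth cells. Signal loss in broadly depleted tissue cannot identify which lineage was labelled.
7. Confirm the assignment by lysozyme co-staining in normal ileum and in an independent Paneth ablation model, so that it does not rest on one cross.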